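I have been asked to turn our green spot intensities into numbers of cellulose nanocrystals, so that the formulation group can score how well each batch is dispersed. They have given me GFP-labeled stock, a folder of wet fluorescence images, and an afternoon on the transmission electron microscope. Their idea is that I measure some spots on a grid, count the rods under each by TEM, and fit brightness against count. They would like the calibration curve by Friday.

Every point on that curve assumes that the rods I count produced the light I measured. From water, they probably won't have, because evaporation between instruments sweeps them together. A lone rod could become a bundle of five. Drying first would cost me much of the GFP signal, and alignment beads cannot track rods that wander separately.

I therefore need them anchored beforehand in 1% gelatin, which keeps them bright and separate without hiding them from TEM. I'll combine equal masses of 0.002 mg/mL labeled stock and 2% gelatin, give it 15 minutes at 45 °C, and let it reach room temperature. Then 5 µL sits on a Formvar/carbon finder grid for 2 minutes before blotting. I'll photograph the fluorescence straight away and take the dried grid to TEM unwashed and unstained.

Only spots whose neighbors also match will enter the fit, and gelatin alone will supply my blank. This preparation isn't validated for quantitative brightness, so I'll test the curve on a second grid and look for rods that gave no signal.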